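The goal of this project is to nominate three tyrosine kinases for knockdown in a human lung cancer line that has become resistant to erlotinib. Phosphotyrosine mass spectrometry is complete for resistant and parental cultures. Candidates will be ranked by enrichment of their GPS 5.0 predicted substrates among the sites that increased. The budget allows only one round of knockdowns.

The ranking can single out a kinase only if its substrate set is distinct, so the cutoff will be settled first. Our provisional choice is the permissive 15% false-positive rate. At 4%, these tyrosine models overlap more, including between distant families, and all three nominations could reflect one signal.

Using known human phosphotyrosines, we will generate sets at 15%, 9% and 4%. Two kinases will count as strongly overlapping when their shared sites make up at least half of their union (Jaccard index ≥ 0.5). The cutoff leaving the fewest such kinases, with adequate site coverage, will go forward. Any additional predictor or kinase class will receive its own assessment.

One possible, unconfirmed cause is that many models favour the same heavily studied sites. We will check whether kinases per site at 4% increase with database listings, applying Kolmogorov-Smirnov tests to adjacent listing groups, and whether removing the most connected sites reduces overlap.

Strongly overlapping hits will be nominated as one candidate group, with knockdowns used to determine which member matters.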